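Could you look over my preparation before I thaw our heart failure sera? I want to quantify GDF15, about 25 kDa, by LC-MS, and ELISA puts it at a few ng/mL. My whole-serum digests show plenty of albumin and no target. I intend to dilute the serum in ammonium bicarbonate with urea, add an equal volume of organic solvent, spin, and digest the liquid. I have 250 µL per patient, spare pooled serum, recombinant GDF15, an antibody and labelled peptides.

A quick run of that protocol could report little GDF15 in patients who have plenty. Added salt makes small proteins precipitate at lower solvent percentages, so your target could end up in the pellet. Meanwhile, 50% acetonitrile leaves extra albumin behind, because abundant proteins come down between roughly 50% and 60%.

The essential change is to use pure water and 60% acetonitrile. The evidence for the salt effect is qualitative and concerns phosphate and PBS, but treat bicarbonate as suspect too. Omit urea, which may keep albumin soluble. Acetonitrile provides partial unfolding itself.

Start with your pool.

1. Mix 100 µL of serum with 100 µL of pure water.
2. Add 300 µL of acetonitrile and mix. For another final fraction f, use the aqueous volume × f/(1 − f).
3. Sonicate in a bath at 20 °C for 10 minutes.
4. Spin at 12,000 × g for 10 minutes.
5. Collect and vacuum-dry the supernatant. Plan your digest around roughly 40 µg of protein.

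Serum carries its own salt, so repeat this from 45% to 70% in five-point steps. Examine each supernatant and pellet by stained gel for albumin and by immunoblot for GDF15, spiking the pool if necessary. Adopt the lowest percentage that clears albumin and retains GDF15. If none does, try more water before reducing the percentage.

Next, spike intact GDF15 into one aliquot before precipitation and into another aliquot's supernatant afterwards. Subtract the unspiked signal from both, and divide the first by the second to obtain recovery. Your labelled peptides enter too late to correct this loss.

Concentrations near 1 ng/mL may require a further size-exclusion step. Individual measurements can vary by about a third, so check precision and agreement with your ELISA before committing patient samples.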